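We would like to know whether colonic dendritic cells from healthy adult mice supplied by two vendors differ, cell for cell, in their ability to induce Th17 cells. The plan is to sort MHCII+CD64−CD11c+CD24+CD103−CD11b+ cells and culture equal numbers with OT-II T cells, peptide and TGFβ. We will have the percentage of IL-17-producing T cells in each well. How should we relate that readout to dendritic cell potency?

Each well receives N sorted cells, of which a fraction m are CD64−CD14+CD26− macrophages that do not induce Th17 cells. Dendritic cell input is therefore N(1 − m), so differences in m can masquerade as differences in potency. Excluding CD14 also discards CD14+CD26+ dendritic cells, which do induce Th17 cells. Hence, stain both markers.

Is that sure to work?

It separates these subsets in healthy colon digested with Liberase; with other digests, check a few samples first. Sort CD14−CD26+, CD14+CD26+ and CD14+CD26− cells separately, and compare vendors within each population at equal cell numbers.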